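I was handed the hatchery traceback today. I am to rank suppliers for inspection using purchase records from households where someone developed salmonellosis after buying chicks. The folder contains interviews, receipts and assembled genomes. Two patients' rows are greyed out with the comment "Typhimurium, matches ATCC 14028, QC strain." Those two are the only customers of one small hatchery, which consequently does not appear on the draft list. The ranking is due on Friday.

I cannot rank suppliers until I revisit those exclusions. This control's descendants infect livestock and people while matching laboratory stocks exactly, so that comment could be hiding a source. I will reinstate both patients unless independent evidence indicates contamination. I need to learn whether their laboratories handled the strain and when, check interviews for laboratory exposure, and request independent cultures. Engineered markers would indicate laboratory origin, while new natural plasmids or prophages would favour circulation, though I will probably find neither. The hatchery goes back under consideration, but implicating it takes evidence beyond matching genomes.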